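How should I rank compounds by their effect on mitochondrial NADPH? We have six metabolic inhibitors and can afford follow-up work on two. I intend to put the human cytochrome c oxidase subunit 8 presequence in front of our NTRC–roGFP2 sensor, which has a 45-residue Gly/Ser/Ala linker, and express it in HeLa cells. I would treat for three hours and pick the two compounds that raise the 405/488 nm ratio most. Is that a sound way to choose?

Best answer: The usual move is to add a presequence to a working sensor and call its signal mitochondrial, but with this construct you would be ranking effects on the cytosol. The 45-residue version fails to accumulate in HeLa mitochondria and glows in the cytosol instead. You would still get bright cells and believable ratios, and could easily choose the wrong two compounds.

Switch to the 30-residue linker. That version reaches mitochondria with your presequence and responds essentially the same to NADPH in vitro.

1. Assemble the presequence, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2, in that order.

2. Image the cells against a mitochondrial dye before adding any inhibitor. The sensor should follow the stained network. If you need proof that it is inside the organelle, use protease protection.

3. Make an inactive control with the same linker by changing the reductase's four active-site cysteines to serines. It still responds to dithiothreitol and peroxide, so a response to those reagents does not establish NADPH sensing.

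4. Test the purified sensor and control with 500 μM NADPH, which should reduce the active sensor only. Use the dimer, since the monomer does not respond.

5. Calibrate the 405/488 nm excitation ratio in the mitochondria themselves, using dithiothreitol for full reduction and peroxide for full oxidation.

6. Keep untreated cells in imaging buffer for the same three hours. The mitochondrial signal can drift toward oxidation over that period, which could make an ineffective compound look active.

Run every compound on the inactive control too, since a shift that appears equally there cannot be credited to NADPH. Then take forward the two compounds with the largest reductase-dependent shifts, relative to time-matched untreated cells, using the 30-residue sensor whose location you have confirmed.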